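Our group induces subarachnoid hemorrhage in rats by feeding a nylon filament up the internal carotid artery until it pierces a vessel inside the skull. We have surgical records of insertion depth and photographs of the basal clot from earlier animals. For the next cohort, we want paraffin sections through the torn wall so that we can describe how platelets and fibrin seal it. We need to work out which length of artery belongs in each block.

The answer follows from how the hole is made. A stiff filament tends to travel straight. To reach the bifurcation into the middle and anterior cerebral arteries, where diagrams put the puncture, it must first negotiate the bend that the internal carotid artery (ICA) makes just inside the skull. If the vessel's angiographic angle there is A, then

required turn = 180° − A.

A straight vessel demands no turn, whereas an angle of 125° demands 55°, roughly the situation in C57Bl/6 mice. A sharper turn should make the tip more likely to continue through the wall. In those mice, the filament does usually appear to exit the proximal intracranial ICA, although the bend is an unproven cause.

A tip that clears the bend can still pierce the bifurcation or anterior cerebral artery. Sites therefore vary between animals, and probably with strain or filament size. The sample must span them all, so it must begin at the carotid canal. Resistance cannot narrow the range, because it may arise at the bend or never occur.

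The mouse evidence is limited and cannot establish the site in rats, so proceed as follows.

1. In freshly euthanized pilot rats, advance your usual filament until it perforates, and leave it there to mark the tiny hole. The mouse guide of about 2 mm beyond resistance may need adjusting.
2. Open the skull laterally from the foramen magnum, remove the calvarium, and gently press the cerebellum to ease the brain from the base.
3. Trace the filament from the canal, record its exit, and cut it before removing the brain.
4. In study rats, cut the ICA flush with the canal's inner opening under direct vision. Cut distally beyond the bifurcation, retaining a middle cerebral stump and the proximal anterior cerebral artery.
5. Section from the proximal end. These landmarks lack histological validation, so confirm a breach with intact vessel on both sides.
6. If the breach is absent or touches the edge, examine the stump in the skull. If that recurs, consider decalcifying bone and artery together.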